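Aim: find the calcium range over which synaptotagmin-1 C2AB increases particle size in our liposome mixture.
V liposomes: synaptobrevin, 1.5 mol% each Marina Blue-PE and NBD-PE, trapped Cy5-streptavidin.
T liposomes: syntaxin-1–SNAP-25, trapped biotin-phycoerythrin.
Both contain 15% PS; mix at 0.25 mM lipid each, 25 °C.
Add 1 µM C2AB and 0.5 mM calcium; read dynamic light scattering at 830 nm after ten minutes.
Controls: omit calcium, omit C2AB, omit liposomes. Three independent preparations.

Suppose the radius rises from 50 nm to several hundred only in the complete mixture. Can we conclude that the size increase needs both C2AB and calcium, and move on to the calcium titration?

At 0.5 mM total lipid and roughly 80,000 lipids per 50 nm radius vesicle, the mixture contains about 6 nM liposomes. One micromolar C2AB therefore supplies around 160 molecules per vesicle, plenty to bridge membranes. Vesicles at this concentration collide many times per second, so ten minutes allows substantial growth even if few encounters stick. Total PS is 75 µM, with about half facing outward, so neither it nor the protein can use up much of the 0.5 mM calcium.

The labels could trouble a light scattering measurement if they absorbed the laser and fluoresced. However, even Cy5, the reddest, absorbs near 650 nm and negligibly at 830 nm. The same labels are also present in both the calcium-free and C2AB-free mixtures. Biotin and streptavidin could crosslink material if they leaked, but they are trapped in separate vesicles, and any background from them or from SNARE pairing alone would appear in those controls.

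Calcium by itself generally needs millimolar concentrations and more PS to aggregate such vesicles, and omitting C2AB tests that directly. Protein aggregates deserve a thought because large particles scatter disproportionately, but C2AB amounts to only about 0.035 mg/mL against roughly 0.4 mg/mL lipid, and the liposome-free sample would reveal calcium-induced precipitation. A rise from 50 nm to several hundred is also far beyond the few nanometres a protein coat would add, or ordinary measurement scatter, and three preparations guard against an odd batch. Scattering cannot distinguish clustering from fusion or give a precise size for a broad mixture, but your claim concerns only an increase in size and needs neither.

Yes, that result would support the conclusion that the size increase requires both C2AB and calcium under these conditions. Move on to the calcium titration as planned.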